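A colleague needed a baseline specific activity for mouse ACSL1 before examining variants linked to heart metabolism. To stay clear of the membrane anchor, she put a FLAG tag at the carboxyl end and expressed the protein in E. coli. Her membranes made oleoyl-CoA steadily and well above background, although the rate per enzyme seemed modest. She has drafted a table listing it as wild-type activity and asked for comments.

Most people would first adjust ATP and detergent, then look for a similar published rate. Neither step tests the construct, and the published enzyme may have been tagged at the same end.

The priority is to restore the native C-terminus. Even a short addition there can make human ACSL6 about ten times slower than its N-terminally tagged equivalent, and mouse ACSL1 may suffer too. The likely cause is interference with a domain that closes during catalysis. Steady product formation shows only that some activity survives.

She should build an N-terminal hexahistidine version, retaining the anchor and terminating at the last native residue. She should then assay it beside separately expressed FLAG-tagged, untagged and empty-vector preparations. For each, she should subtract the empty-vector rate, divide by combined monomer and dimer measured with the same ACSL1 antibody, and fit Km and Vmax.

Results vary between labs, and FLAG may behave differently from other tags, so this check cannot be replaced by a correction factor. A tagged construct earns the wild-type label only if it matches untagged enzyme.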